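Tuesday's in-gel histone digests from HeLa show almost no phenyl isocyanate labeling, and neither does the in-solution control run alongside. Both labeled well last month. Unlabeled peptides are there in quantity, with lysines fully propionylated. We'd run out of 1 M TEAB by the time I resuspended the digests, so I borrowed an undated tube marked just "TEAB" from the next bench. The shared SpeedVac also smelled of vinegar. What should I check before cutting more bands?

My best bet is that the digests were too acidic for phenyl isocyanate (PIC), which needs unprotonated N-termini. The borrowed TEAB may have been a dilute working stock, and acetic acid picked up in the SpeedVac could have overwhelmed it. The failed in-solution control and good lysine propionylation both point to the final labeling step.

Check the pH first. Spot a little borrowed TEAB on narrow-range paper, along with any resuspended digest you haven't yet acidified. You want pH 8 to 8.5. Dilute buffer can pass on its own, so the digest reading matters more. If it is low, redry in a clean concentrator and resuspend in fresh 100 mM TEAB, adding 1 M stock as needed.

The next suspect is hydrolyzed PIC, especially if the bottle has been opened cold or contains white solid. Use a fresh bottle and dilute it in anhydrous acetonitrile just before use. Less likely, the borrowed tube contains ammonium bicarbonate or Tris, which would consume PIC even at the right pH.

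To separate these, split a propionylated control digest that hasn't been in that SpeedVac three ways: borrowed TEAB with current PIC, fresh TEAB with current PIC, and both fresh. Add 3 µL of 1% PIC to about 12 µL of buffered digest, incubate for 60 to 90 minutes at 37 °C, then acidify and desalt. If only the first fails, it's the buffer. If only the third works, the PIC is bad. If all work, suspect the SpeedVac, and empty its trap and clean the chamber.

You probably don't need new bands, since the N-termini should still be free. Dry one leftover digest, restore the pH and relabel it, then do the rest if it works. If PIC still fails, a second propionylation will rescue most marks, though H3K4me2 and H3K4me3 will suffer and the results won't compare directly with last month's.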